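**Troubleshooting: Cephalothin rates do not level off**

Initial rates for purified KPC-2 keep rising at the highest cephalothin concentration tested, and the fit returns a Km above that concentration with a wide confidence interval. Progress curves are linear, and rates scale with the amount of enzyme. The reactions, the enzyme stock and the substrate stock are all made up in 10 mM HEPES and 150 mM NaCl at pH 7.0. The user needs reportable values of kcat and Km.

Extend the substrate range to about five times the provisional Km, using a shorter path length if absorbance becomes too high. Data that stop short of saturation cannot determine Km and Vmax separately. An unexpectedly large KPC-2 Km can come from the buffer when the assay contains millimolar phosphate, which competes with substrate, or concentrated HEPES. Here every solution uses dilute HEPES without phosphate, so that explanation does not apply. Keep the buffer, collect replicates over the wider range, and fit v = Vmax[S]/(Km + [S]) as usual. Divide Vmax by enzyme concentration to obtain kcat.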